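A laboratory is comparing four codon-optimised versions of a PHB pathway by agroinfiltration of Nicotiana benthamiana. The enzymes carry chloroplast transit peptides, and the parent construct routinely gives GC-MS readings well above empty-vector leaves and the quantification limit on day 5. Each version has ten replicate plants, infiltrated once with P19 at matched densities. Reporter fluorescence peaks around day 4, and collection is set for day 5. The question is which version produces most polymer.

Polymer in a leaf is roughly its synthesis rate summed over the time since infiltration. A harvest is informative once that total passes the quantification limit. In the cytosol the rate is low, so the total can remain undetectable at peak expression, which is the reason for dosing again on day 5 and waiting until day 13. Here the pathway is in chloroplasts and the parent already passes the limit by day 5. The planned harvest therefore stands. Convert the signals to PHB per gram and compare each version with the parent.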